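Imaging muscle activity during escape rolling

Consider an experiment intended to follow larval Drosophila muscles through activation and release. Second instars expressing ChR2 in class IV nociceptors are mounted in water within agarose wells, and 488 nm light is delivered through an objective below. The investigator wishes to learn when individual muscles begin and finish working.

This preparation samples the two events unequally. Contracting views outnumber relaxing views by roughly four to one, although neither rolling direction predominates. It therefore serves well for timing recruitment into the C-bend, but cannot be relied on to show activation ending.

Before studying release, tally the visible phase in about 20 rolls. A shortage can be met by recording more. Illuminating the far side or activating the downstream Goro neurons can also be tested, though their benefit remains undemonstrated. Keep the standard preparation for onsets, and let the tally choose the arrangement for release.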